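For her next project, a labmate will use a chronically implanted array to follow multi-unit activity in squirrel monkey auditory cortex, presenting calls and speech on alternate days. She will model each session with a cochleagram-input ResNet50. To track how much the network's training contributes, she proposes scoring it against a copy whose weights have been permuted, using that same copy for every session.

Review: Reusing one permuted copy makes the control consistent, but leaves it biased. For this network and these responses, permuted weights predict worse than freshly initialized weights, especially on calls, so expect the training gain to be overstated most on call days. She should build the architecture from its defaults with several seeds, carrying over no learned weights, biases or normalization statistics. With fixed preprocessing and readout methods matched, each session's gain is the trained score minus the mean fresh score. Make that replacement, add a strong cochleagram regression for reference, and proceed.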